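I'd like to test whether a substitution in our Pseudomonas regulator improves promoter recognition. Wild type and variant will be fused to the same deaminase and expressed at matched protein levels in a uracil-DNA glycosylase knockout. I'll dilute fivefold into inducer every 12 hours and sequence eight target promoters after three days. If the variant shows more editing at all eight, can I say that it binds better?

Most reviewers would ask about unequal expression, but your matched protein levels answer that. My concern is that you are comparing inherited changes after their bearers have had time to compete. When such changes are costly, the culture that starts with more can end with fewer. In dividing T cells, a drug that reduces HIV integration and also silences the virus can leave more copies at a late harvest than no drug, probably because cells expressing viral genes get outgrown.

Your wild-type fusion could resemble the untreated culture, editing heavily at first and then losing those cells. A feebler variant might look superior by day three.

Bulk editing can peak after roughly a day and then recede across targets under continued induction, probably because edited cells grow more slowly. Measure that optimum for each fusion by Sanger sequencing at 12, 24, 36, 48 and 72 hours. Any claim about affinity will need a binding assay, since editing frequency doesn't measure it. To compare editing itself, use the two curves and their peaks.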